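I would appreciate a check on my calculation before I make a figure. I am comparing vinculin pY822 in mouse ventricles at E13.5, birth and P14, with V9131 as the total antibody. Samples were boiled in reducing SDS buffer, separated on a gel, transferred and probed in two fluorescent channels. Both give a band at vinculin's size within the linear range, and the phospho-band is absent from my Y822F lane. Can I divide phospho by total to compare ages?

Yes, the ordinary ratio is appropriate. Trouble with this antibody pair arises in fixed sections of developing heart, where V9131 misses the cytoplasmic pY822 puncta, possibly because the protein's conformation conceals its epitope. Your samples were boiled in SDS, so the vinculin is unfolded and the total band is a suitable denominator. Your Y822F lane also supports the specificity of the phospho-band.

Draw consistent boxes around the vinculin band in each channel and subtract local background. For every lane, divide the corrected pY822 intensity by the corrected V9131 intensity. Express those values relative to the mean E13.5 ratio on the same membrane, and include a shared reference lysate if you need to combine membranes. Plot each independent biological sample as one point, averaging any technical repeats first.

Expect the ratio to decrease with age and to be low by P14. Label the axis as relative pY822 per total vinculin, since different antibodies and dyes do not yield an absolute percentage. You can make the figure from the data you have.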